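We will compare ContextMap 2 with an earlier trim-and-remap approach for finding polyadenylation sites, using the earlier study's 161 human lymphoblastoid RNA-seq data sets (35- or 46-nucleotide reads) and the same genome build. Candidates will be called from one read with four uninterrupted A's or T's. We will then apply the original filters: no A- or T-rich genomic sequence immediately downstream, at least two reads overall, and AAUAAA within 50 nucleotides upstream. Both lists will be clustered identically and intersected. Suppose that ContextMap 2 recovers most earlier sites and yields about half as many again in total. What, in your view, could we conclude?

A transcript is cleaved roughly 10 to 30 nucleotides after its AAUAAA and given a tail. Extraction, fragmentation and copying leave that junction where it was, so the molecule still carries the feature of interest when sequenced. An occasional read spans it, and both programs receive exactly the same reads. Losses during handling therefore cannot favour either method.

The main risk is that a fragment from the body of a transcript passes as a tail, since four A's are weak evidence and the remaining sequence is short. Such a fragment has several hurdles to clear. If its A's came from the genome or from internal priming, the downstream filter should remove it. If they came from sequencing errors, a second read must support the same site, and AAUAAA must happen to lie upstream. That occurs in roughly 1% of random 50-nucleotide windows and a few percent of AT-rich ones. Explaining the whole gain this way would take some tens of spurious, twice-supported candidates for every additional site. Pooling 161 data sets will produce some, but that many is unlikely after the downstream filter.

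A real tail-bearing fragment could also be placed at a paralogue or pseudogene, bringing its AAUAAA with it. This evades the motif filter, but mostly affects duplicated sequence and is unlikely to account for a third or more of the new list.

The reasonable conclusion is that ContextMap 2 reproduces most earlier calls and is more sensitive on these short reads, with many of the additions likely to be real. The 50% is a gain in filtered candidates, and does not establish equal precision or cover sites using variant signals. Since AAUAAA was required, its presence is not independent validation, but a peak at the expected upstream spacing and agreement with annotated 3′ ends would refine the size of the true gain.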